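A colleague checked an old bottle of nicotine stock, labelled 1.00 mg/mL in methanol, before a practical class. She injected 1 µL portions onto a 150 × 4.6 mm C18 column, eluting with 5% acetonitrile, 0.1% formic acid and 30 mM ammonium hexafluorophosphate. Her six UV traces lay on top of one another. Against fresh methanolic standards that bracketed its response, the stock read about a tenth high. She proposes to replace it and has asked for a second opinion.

Her reading is sound, and she should replace the stock.

A methanol injection this small deserves suspicion when a polar base is retained by a dilute chaotropic counterion. At around 5 mM hexafluorophosphate, one microlitre can distort nicotine's peak differently on each run, although it occupies less than a thousandth of the void volume. The remedies then are about 20 mM salt, mobile phase as the diluent, or a 0.5 µL injection.

Her eluent, however, contains 30 mM, comfortably above the level at which a microlitre of methanol is ordinarily tolerated. Her matching traces confirm that the peak is stable on her own column with the actual sample. She has no reason to change the solvent or volume, or to repeat the work.

The ordinary external calibration applies. Subtract the calibration intercept from the mean sample area, divide by the slope, and report that concentration with the replicate scatter. Evaporation of methanol is a plausible reason for the high value. She can record the result and make up a fresh, tightly capped bottle.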